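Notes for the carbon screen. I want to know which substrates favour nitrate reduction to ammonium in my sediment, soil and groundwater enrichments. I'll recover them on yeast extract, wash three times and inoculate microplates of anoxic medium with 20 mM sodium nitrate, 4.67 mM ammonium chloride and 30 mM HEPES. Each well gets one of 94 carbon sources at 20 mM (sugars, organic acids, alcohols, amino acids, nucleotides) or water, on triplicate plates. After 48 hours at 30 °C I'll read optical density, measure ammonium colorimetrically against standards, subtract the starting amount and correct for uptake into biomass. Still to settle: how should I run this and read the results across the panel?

Let's start with what this ammonium balance assumes. It suits cultures fed nitrogen-free substrates such as glucose or lactate, where nitrate is the only substantial source of new ammonium. Our sugars, alcohols and most organic acids meet that condition, but our amino acids and nucleotides do not.

How much could that matter? Complete reduction of our nitrate gives at most 20 mM ammonium. Deaminating 20 mM alanine also gives 20 mM, while arginine carries 80 mM nitrogen and a purine nucleotide carries 100 mM. Mixed enrichments recovered on yeast extract are likely to degrade many of these, so even partial breakdown could match or exceed the real signal. The water wells won't reveal this, and adding back biomass nitrogen won't remove it. We could rank a substrate first even though none of its ammonium came from nitrate.

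We might subtract a nitrate-free well for each substrate. That is a useful warning, but it is an imperfect correction, because nitrate respiration can itself enable substrate breakdown and ammonium release. We should also check the colour reaction, since amino acids at these concentrations can interfere with common ammonium assays. Standards spiked into the relevant substrate media will show whether that matters.

So we should run the screen but read it in two groups. For nitrogen-free substrates, we can use the planned calculation as 48-hour ammonium production from nitrate, measuring residual nitrate and nitrite to distinguish little reduction from reduction to other products. For every nitrogen-containing substrate, including any amino sugars, we should expect inflated values and keep them out of that ranking. To include them, we need 15N-nitrate and a measurement of labelled ammonium, allowing for label taken into biomass. Without that, we can report only their total ammonium production, with its source unresolved.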